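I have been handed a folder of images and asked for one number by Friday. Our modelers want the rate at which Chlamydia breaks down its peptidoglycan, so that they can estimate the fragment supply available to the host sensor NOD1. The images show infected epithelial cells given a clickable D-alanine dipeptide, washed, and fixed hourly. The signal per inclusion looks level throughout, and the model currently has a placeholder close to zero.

What does a level line tell me? The balance is dL/dt = I − kL, so it says only that incorporation, I, matches loss. The modelers need k. If probe lingers inside the cells and keeps entering the wall, k could be large, and I would be telling them that a busy source of fragments is nearly silent. Adjusting for bacterial division would leave that error intact. This folder cannot supply their number, so I need fresh cultures in which I can switch incorporation off.

First I will give 125 µM MP265 together with the probe and make sure that labeling fails. Ampicillin would let probe in, and D-cycloserine would increase its incorporation, so neither will serve as my block.

Then I will pulse, wash, and chase in MP265, vehicle, or excess native dipeptide. I doubt the last will help much, since retained probe can get in despite competition. Most of the label could be gone within half an hour, so I need fixations at 0, 5, 15, 30, 45 and 60 minutes before going hourly.

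How will I know that a reservoir exists? I will lift the block in extra wells at one hour, add no probe, and fix 30 and 60 minutes afterward. If they light up again, active bacteria are drawing on leftover or recycled label, though I cannot say which.

For each inclusion I will integrate fluorescence and subtract background, then fit the blocked series to L(t) = A·exp(−kt) + C. That gives k and a half-life of ln(2)/k. A counterstain and viability assay will check for lysis or cell loss, and I will repeat with 75 µM A22, watching its toxicity.

I will send k marked as label loss during synthesis arrest, because the drugs might change degradation. It will not tell them what fraction reaches NOD1. Until then, the placeholder should read "unknown."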